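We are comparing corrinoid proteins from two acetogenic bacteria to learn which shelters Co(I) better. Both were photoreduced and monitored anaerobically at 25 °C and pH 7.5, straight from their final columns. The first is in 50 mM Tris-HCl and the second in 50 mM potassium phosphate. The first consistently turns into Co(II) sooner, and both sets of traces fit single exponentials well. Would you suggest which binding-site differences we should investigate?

Your ranking could come from the buffers, so settle that before examining the binding sites. Tris shortens Co(I) survival relative to phosphate in the photoreceptor CarH, and a good exponential fit would not reveal such an effect. Whether your proteins behave similarly needs checking. Exchange both thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and run Tris portions alongside, matching pH, ionic strength, temperature, degassing and illumination. Fit the loss near 388 nm and compare half-lives, ln(2)/k, only within one buffer. Pursue structural explanations if the difference survives in phosphate.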